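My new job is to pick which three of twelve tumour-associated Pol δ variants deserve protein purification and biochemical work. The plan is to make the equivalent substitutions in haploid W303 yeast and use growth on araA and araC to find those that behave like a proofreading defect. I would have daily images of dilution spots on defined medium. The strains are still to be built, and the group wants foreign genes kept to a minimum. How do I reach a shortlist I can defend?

The natural first move is to copy a thymidine-labelling strain, keep its hENT1 transporter, add kinases for these drugs and plate at 10 μM. That would commit me to a gene I don't need. Yeast is short of the kinase activity that activates araA and araC, while its own uptake lets in enough. Human adenosine kinase (ADK) and deoxycytidine kinase (DCK) together sensitise W303 on defined medium without thiamine. The 10 μM figure belongs to strains that also have hENT1 and thymidine kinase, so I must set my own doses before ranking anything.

First, I'll integrate one construct at LEU2. ADK will sit between the TEF1 promoter and CYC1 terminator, and DCK between the ADH1 promoter and terminator. From that parent I'll derive the twelve variants and a known Pol δ proofreading mutant as a benchmark.

Second, I'll prepare defined medium without thiamine. I can also omit adenine if our isolate makes its own, but an ade2 isolate must have it. Uracil and any other required supplements go in too.

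Third, I'll spot threefold dilutions of transgene-free W303, the parent and the benchmark on DMSO and on 10, 25, 50, 100, 200 and 400 μM of each drug, imaging for five days. For each drug I want a concentration that leaves the parent growing well and holds back the benchmark. Should none do so, I'll confirm that the kinases are expressed, then try adding hENT1 and repeat the series.

Fourth, I'll plate all twelve variants at that concentration and at a higher one to look for milder defects, judging each against its own DMSO growth.

Fifth, I'll blot every strain for ADK and DCK. A clone making extra kinase could look like a faulty polymerase and send us off purifying the wrong protein, so I'll replace any such clone.

The three variants that lose the most growth relative to the parent, at comparable kinase levels, will go forward for purification.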